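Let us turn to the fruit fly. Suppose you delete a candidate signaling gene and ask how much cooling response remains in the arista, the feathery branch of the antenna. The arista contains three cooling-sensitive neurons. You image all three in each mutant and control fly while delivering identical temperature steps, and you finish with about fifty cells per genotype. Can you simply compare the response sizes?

You can. Fifty would worry me if these were fibers picked by prodding mouse skin, because so small a draw from a large, mixed nerve can omit the few that fire hardest to cold. Two genotypes might then look alike, and we would go hunting with ice. But in each arista you recorded three cells out of three, leaving none to be discovered. So measure each cell's response, average within each fly, and compare the genotypes in the ordinary way, with the fly as your replicate.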